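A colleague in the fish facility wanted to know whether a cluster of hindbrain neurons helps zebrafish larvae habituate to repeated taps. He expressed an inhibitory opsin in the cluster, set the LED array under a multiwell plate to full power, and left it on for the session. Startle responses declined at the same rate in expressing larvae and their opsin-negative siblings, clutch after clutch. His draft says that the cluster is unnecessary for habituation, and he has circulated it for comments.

The sibling comparison is sound, but the conclusion assumes that full power gives the best chance of seeing an effect. An optogenetic phenotype can instead emerge under weak light and fade as the light gets stronger, perhaps through membrane effects, network feedback or the animal's reaction to illumination. Further clutches at full power would leave that possibility untouched.

The essential revision is to run the assay at 1, 5, 20 and 100 percent, with opsin-negative siblings at every level. Larvae see the light, so the baseline may shift with it. If only the dimmest or brightest level works, he should extend the series in that direction. He should also restrict illumination to the habituating taps.

He should measure irradiance in the wells and note pulse frequency, duty cycle and duration, holding those three constant across the series. Multiplying peak irradiance by duty cycle gives the mean irradiance. Another rig with a different diffuser will deliver a different dose at the same percentage.

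For analysis, he should subtract the siblings' mean habituation score from the expressing larvae's mean at each level, attach confidence intervals, and adjust for multiple comparisons. Claiming that levels differ takes a genotype-by-dose interaction test, as a lone significant level is insufficient. He should check swimming too, because a larva that cannot move may look habituated.

Any effective level needs repeating in a fresh clutch, preferably with recordings from the cluster at effective and ineffective levels. A different driver or opsin would need its own series.

This concern rests on sparse evidence from flies, and full power may prove perfectly suitable in his fish. The paper should show every level either way. "Unnecessary" becomes defensible if all effects are negligible and inhibition is confirmed. Until then, the draft should read, "We detected no effect at the single irradiance tested, and a contribution remains possible."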